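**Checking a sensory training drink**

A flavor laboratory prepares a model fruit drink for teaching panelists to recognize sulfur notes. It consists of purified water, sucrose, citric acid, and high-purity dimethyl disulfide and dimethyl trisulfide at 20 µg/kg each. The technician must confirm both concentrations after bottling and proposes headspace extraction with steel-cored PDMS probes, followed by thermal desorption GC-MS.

Probes of this kind need caution when a sample contains methanethiol. They can fail to recover it and may give inflated polysulfide peaks, perhaps because the thiol oxidizes on steel. Such samples call for a thin film paired with a glass-jacketed stir bar. This drink, however, is made from known ingredients and contains no thiol to lose or convert. The proposed probe is adequate and is often the more repeatable choice.

Condition the probes as the supplier directs. Seal 3 g of drink with internal standard in a 20 mL vial, expose a probe to the headspace for 120 minutes at 40 °C, and desorb it into the GC-MS. Prepare standards in the same sugar and acid base, bracketing 20 µg/kg, and read both concentrations from their curves. The quantitation limit is ten times the standard deviation of the lowest standard's response, divided by the slope.

Sampler performance is not consistent across laboratories, so confirm recovery and precision with replicate spikes near 10 µg/kg. The results can then be reported as measured.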